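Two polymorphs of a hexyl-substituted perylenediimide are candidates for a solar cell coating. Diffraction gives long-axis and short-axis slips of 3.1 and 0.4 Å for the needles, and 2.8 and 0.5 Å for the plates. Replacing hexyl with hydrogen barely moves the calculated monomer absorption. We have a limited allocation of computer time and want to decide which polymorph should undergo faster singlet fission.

**Model choice.** We will first inspect intact dimers for hexyl atoms near the partner's π core, which these slips make likely. Such contacts can raise or lower the coupling, by up to about twofold, while leaving absorption unchanged. Hydrogen and methyl caps both lose them. We will retain each chain through its contacting atoms, with ethyl as the minimum, preserving crystal orientation, slips and spacing.

**Calculation.** CASSCF(8,8) will supply ground, excited singlet, triplet, cation and anion monomer states. Both charge-transfer configurations will be mixed into each exciton (i) and separately into the triplet pair (f). Hamiltonian elements H and overlaps S then give V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²).

**Validation.** Support for ethyl is limited and purely computational. For each polymorph, we will check V against full hexyl at one affordable level and lengthen the cap if they disagree.

**Decision.** We will compare V² exp(−ΔE/2kT), where ΔE is the triplet-pair energy minus the singlet energy, including dynamic correlation. We will name a winner only if the gap clearly exceeds the remaining truncation error.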